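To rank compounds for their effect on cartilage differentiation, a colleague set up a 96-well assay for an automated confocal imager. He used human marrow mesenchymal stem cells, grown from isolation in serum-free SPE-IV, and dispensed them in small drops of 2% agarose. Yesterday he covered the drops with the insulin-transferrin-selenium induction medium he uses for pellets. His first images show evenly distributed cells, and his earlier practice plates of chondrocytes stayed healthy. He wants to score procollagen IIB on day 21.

The base medium should be changed today. Marrow stem cells expanded without serum can die in agarose by day 10 in a formulation that serves their pellets well. His ranking could then reflect which compounds keep cells alive, with little bearing on which promote cartilage. Early images cannot exclude this, and the practice plates offer no protection because chondrocytes withstand those conditions.

He should remake the induction medium with 2.5 mL of SPE-IV in every 50 mL, holding the growth factors at their present concentrations. All compound and vehicle wells should receive this 5% mixture through day 21, as it helps the cells survive without preventing chondrogenesis. Future plates should get it from the moment the gels set.

He should also reserve several vehicle wells without the supplement. Around day 10, he can image live/dead staining directly in those gels and in supplemented ones. This check matters because the benefit is documented only at one dose in a single laboratory, and his small drops may behave differently. He should trust the ranking only if the supplemented vehicle wells remain viable.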